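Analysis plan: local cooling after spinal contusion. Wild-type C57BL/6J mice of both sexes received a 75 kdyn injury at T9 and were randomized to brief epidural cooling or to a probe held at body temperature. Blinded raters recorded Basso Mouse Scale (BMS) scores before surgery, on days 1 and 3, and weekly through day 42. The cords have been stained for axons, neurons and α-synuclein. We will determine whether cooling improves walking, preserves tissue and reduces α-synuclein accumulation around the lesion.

A hasty report might wrongly discount the walking scores because α-synuclein features in the project. BMS can mislead when a group has altered dopamine signalling, as constitutive Snca knockouts do. After contusion, those animals may step poorly despite good axon sparing, probably because their surviving circuits lack drive. Scoring before and after a D1/D5 agonist helps to test that possibility.

Both of our arms are wild type, and α-synuclein is only measured in fixed tissue. Neither arm brings an inherited dopamine weakness to the injury, so we will read BMS as an ordinary measure of recovery, with no drug challenge.

We will average left and right hindlimb scores and fit a mixed model containing treatment, day, their interaction and sex, with mouse as a random effect. The primary estimate will be the day 42 difference between arms, with its 95% confidence interval. Axon counts, neuron counts and α-synuclein staining will be analysed separately at matched distances from the epicentre, using the mouse as the unit. Higher scores together with greater sparing will support a protective effect of cooling.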